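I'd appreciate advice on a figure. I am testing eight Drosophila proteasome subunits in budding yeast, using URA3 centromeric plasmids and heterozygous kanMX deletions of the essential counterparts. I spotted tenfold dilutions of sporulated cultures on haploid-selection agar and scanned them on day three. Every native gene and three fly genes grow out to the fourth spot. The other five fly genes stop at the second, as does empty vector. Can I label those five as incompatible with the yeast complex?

Your empty vector grows through two spots, which means there is background that could cover a weakly rescuing subunit. The native rows demonstrate only that vigorous rescue clears it. Selection of this kind may overlook something like one real replacement in three, although support for that number is thin and results elsewhere are mixed. Test it on your strains by adding a dissection panel to the figure.

For each of the five, separate twenty tetrads on rich medium, and do likewise for both controls. Wait about seven days, then replicate to G418, uracil-free and 5-FOA plates. Keep dissecting until you have around fifteen Ura-positive, G418-sensitive spores, indicating that enough deletion spores also got the plasmid.

Look especially at pinprick colonies and tetrads with three survivors. If spores repeatedly grow on G418 and without uracil but not on 5-FOA, the subunit complements. Add "partial" if they consistently trail native-rescued spores.

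If there are none, write "does not complement", unless the native gene failed or empty-vector deletion spores survived, which leaves it unresolved. Avoid "incompatible" even then, because expression, localization or codon usage could explain the failure.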